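A tumour biologist would naturally assume that equally viable cells of one line make equally good tumours. Yet B16F10 melanoma cells that have been crowded turn black and form smaller or fewer tumours, probably because they have matured. Material can pass its quality checks and still carry the effects of its rearing.

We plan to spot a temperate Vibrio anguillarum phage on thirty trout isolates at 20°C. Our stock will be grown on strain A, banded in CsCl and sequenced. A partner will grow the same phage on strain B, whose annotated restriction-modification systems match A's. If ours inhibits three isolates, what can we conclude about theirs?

The forecast crosses from one growth history to another, and a shared assay needn't erase what growth leaves behind.

| Part | Melanoma | Phage |
|---|---|---|
| History | Crowding | Last host |
| Reassurance | Viability | Sequence, purity, gene lists |
| Outcome | Tumour growth | Isolates inhibited |
| Visible warning | Black pellet | None |

Predicting three isolates could badly understate the partner's range. Unlike crowded cells, though, neither stock is spoiled, so replacing ours would settle nothing.

We can conclude only that our stock is narrow. A change of host can take spot-test range from roughly a tenth of a panel to seven tenths, possibly through methylation, and none of the tabulated reassurances excludes that. Unless other phages grown on A and B indicate the direction, allow for severalfold change either way. Then exchange stocks, test them together at equal titre in triplicate, and report each range with its host.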